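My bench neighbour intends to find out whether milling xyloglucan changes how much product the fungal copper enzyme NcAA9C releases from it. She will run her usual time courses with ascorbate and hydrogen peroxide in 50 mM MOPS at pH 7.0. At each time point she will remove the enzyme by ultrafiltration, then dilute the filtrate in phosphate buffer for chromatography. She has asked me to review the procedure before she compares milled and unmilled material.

She should go ahead as written. Phosphate causes trouble when it is present while NcAA9C is working. At pH 7.0 it slows copper reduction by ascorbate about tenfold and hastens inactivation during peroxide-driven turnover on xyloglucan, although the initial rate looks normal. Her reactions take place in MOPS, the default buffer for these assays, and phosphate enters only after the enzyme has been removed. It therefore has no way to affect either reduction or lifetime. She can dilute the filtrates as usual and compare the two time courses directly.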